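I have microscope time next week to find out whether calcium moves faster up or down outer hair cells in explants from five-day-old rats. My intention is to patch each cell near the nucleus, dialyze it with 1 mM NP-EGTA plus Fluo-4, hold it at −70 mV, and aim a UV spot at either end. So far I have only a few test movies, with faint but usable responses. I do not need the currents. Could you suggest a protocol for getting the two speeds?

Leave out the electrode and load the cells with AM esters. NP-EGTA chelates calcium, and a whole-cell pipette keeps replacing it while draining the native buffers. This probably makes a sink that weakens signals heading toward the tip. Your speeds could fall to around a third of their intact values, and one direction could falsely look twice as fast. Knowing the concentrations is not worth that error.

1. Make separate 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM.
2. Immediately before loading, dilute both to 20 µM in DMEM with 250 µM sulfinpyrazone to reduce dye extrusion.
3. Give the explants 40 minutes at 37°C, wash them three times with L-15, and image straight away at room temperature.
4. Aim a UV spot about 5 µm across at the apex or base of an unpatched cell. Begin near 5 ms, increasing the duration only until you detect a response at the opposite end. Use confocal imaging if neighboring cells add background.
5. Convert each pixel to (F − F₀)/F₀, where F₀ is its preflash average, and display this against axial position and time.
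6. Fit distance against half-rise time and take the slope as the speed.

You will not know how much cage each cell holds, so collect both directions from every batch and compare responses of similar size. Weaken the flash if larger responses have longer plateaus, which suggests dye saturation. Also check that the spatial peak stays where you flashed, because a later peak elsewhere suggests release from stores.

The evidence for this advice is limited, and the sink is an inferred explanation. Esters still add some buffering, and a small real asymmetry may exist. If your test movies show a directional difference, believe it only if your intact cells show it too.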